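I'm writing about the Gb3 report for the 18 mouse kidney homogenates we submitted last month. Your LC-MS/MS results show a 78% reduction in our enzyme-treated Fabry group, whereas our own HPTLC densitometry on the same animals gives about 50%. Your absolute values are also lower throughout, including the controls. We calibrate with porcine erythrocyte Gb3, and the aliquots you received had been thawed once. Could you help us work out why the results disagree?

The likeliest explanation is that the methods count different Gb3 species. Mouse kidney contains substantial mono- and di-hydroxylated Gb3, which tends to persist after enzyme treatment. LC-MS/MS counts only the species monitored, so if our list misses these and your densitometry includes them, we would get both lower values and a larger reduction. Your 50% would then better reflect total clearance. We will check our coverage first and, if needed, remeasure all three classes separately to see whether the hydroxylated ones stay near untreated levels.

Calibration could also shift the absolute values, although a simple factor cancels out of a percentage. Porcine erythrocyte Gb3 has a different fatty acid profile from mouse kidney Gb3, and standards can differ in purity and response. A band also includes anything that comigrates and stains. That background matters most in treated samples, while saturation underestimates untreated ones, and both compress the treatment difference. One thaw is unlikely to matter because Gb3 is stable, although incomplete remixing can bias an aliquot, and residual enzyme could act if treated homogenates sat warm.

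Could you send the individual values, plate images with the integrated bands marked, normalization details and some of your standard? Plotting HPTLC against LC-MS/MS should show missed resistant species or background as a positive intercept, saturation as flattening and calibration as a slope difference. Please also rerun three samples per group at two or three loadings, alongside wild-type kidney.

We can then compare your standard with ours. If the gap persists, the next step would be to run both methods on shared extracts from unthawed aliquots.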